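An immunologist would naturally assume that a week in low oxygen suppresses natural killer cells more clearly than three days does. In mixed blood cultures, however, their early deficit in granule release disappears, and their interferon response overtakes that of controls, probably because the controls produce less as they divide.

A yeast geneticist might likewise expect a long meiotic arrest merely to supply more cells for scoring. Yet some mutants make good their chromosome pairing defect meanwhile, probably by accumulating the DNA breaks that they lacked. Both workers wait, and the difference they wanted shifts before they record it.

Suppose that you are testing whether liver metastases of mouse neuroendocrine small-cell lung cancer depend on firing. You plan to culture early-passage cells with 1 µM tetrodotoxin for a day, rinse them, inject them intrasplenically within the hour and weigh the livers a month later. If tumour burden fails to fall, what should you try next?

This design also leaves a long stretch in which a starting difference can be undone. The silenced cells are the handicapped group, and the month in the mouse is their chance to catch up. These cells actually overtake controls, probably because they compensate for the block and become hyperactive afterwards. Firing would wrongly appear dispensable or even restraining. Faster injection is unlikely to help, as rebound can occur inside the animal.

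Unlike the cases above, an earlier harvest won't serve, because metastases grow slowly. Treat washout as possible stimulation, and switch to inhibition that continues during growth:

1. Express the chloride channel PSAM4-GlyR with luciferase, since tetrodotoxin is too toxic for systemic use.
2. Confirm that its ligand, uPSEM817, suppresses firing, and test for overshoot on withdrawal.
3. Assign cells with and without the channel to ligand or vehicle.
4. Give 0.3 mg/kg intraperitoneally five days a week, with shorter gaps if activity overshoots. Begin on day three to test outgrowth, or at injection to test seeding.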